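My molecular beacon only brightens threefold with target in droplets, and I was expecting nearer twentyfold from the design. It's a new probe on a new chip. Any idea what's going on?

Most likely the closed beacon is too bright, since just 30% unquenched signal limits you to about threefold. First measure the same solutions in a cuvette, with and without a tenfold excess of target, subtracting a buffer blank.

If the response is poor there too, look at the probe:

- Free dye or strands lacking quencher are the leading suspects in a new batch. A melt without target will show high fluorescence when cold and only a modest rise. Ask for HPLC repurification.
- The stem may not be closing. Try 3 to 5 mM magnesium chloride at pH 8, then heat and cool the probe.
- Opening may be incomplete. If more target or annealing raises the signal, suspect target structure or too stable a stem.

If the cuvette gives nearly twentyfold, look at the chip:

- The droplets may be read too early, because beacons can need minutes at nanomolar concentrations. Run a preincubated mixture, and if that works, add target or a delay line.
- Background may be swamping the closed signal. Subtract droplets containing only buffer, and exclude the oil between droplets.
- The interface may be opening or trapping probe, often visible as bright rims. In perfluorodecalin/perfluorooctanol droplets, a low salt buffer that works in a cuvette can distort a hairpin's fluorescence. This may not apply to your probe and oil, but if your salt is low, try 150 mM NaCl in every aqueous inlet and compare with the cuvette again. Otherwise, or if that fails, try a PEG based fluorosurfactant or 0.1% BSA.

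If you have lifetime detection, a strong component matching the open probe without any target points to unquenched dye or open hairpins.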